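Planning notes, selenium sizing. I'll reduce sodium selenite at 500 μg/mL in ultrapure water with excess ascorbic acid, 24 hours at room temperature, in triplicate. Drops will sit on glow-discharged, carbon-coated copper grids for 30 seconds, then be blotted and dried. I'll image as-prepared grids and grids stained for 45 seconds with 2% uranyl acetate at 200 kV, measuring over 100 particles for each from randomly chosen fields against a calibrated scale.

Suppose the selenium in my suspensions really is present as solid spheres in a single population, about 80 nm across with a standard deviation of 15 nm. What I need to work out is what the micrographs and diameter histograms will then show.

I'll first check whether enough particles reach the grid. Sodium selenite at 500 μg/mL contains about 230 μg/mL of selenium, and an 80 nm sphere weighs roughly a femtogram, so full reduction gives around 2 × 10¹¹ particles per mL. Diffusion over 30 seconds could deliver roughly three per square micrometre. Even if only a tenth stick, I can easily find 100, and the surface is far from saturated.

Could I mistake dried reagent or stain for selenium? If I assume a few mg/mL of leftover solutes and a micrometre of liquid after blotting, the residue averages only a few nanometres thick and consists mostly of light elements. That competes poorly with 80 nm of selenium, although occasional salt patches may appear. Uranyl deposits are dense, and leftover ascorbate could encourage some, but they tend to be irregular or granular. To shift my histogram, they would have to resemble smooth spheres and rival them in number. They also cannot occur on the unstained grids, which gives me a direct check.

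I also wonder about the beam, because amorphous selenium softens not far above room temperature. Prolonged, focused illumination could deform or crystallise it, but a 10% diameter error from material loss would require losing over a quarter of the volume. That is unlikely during brief exposures with a spread beam.

I therefore expect dark, round particles on both sets of grids, some touching or clustered after drying, which I'll measure individually. Stained particles will remain dark, perhaps with a rim that adds a few nanometres to their apparent size. Both histograms should show one peak near 80 nm with a standard deviation near 15 nm, with about 95% of diameters between 50 and 110 nm if the distribution is roughly normal. With 100 particles, each mean will have a standard error of about 1.5 nm.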